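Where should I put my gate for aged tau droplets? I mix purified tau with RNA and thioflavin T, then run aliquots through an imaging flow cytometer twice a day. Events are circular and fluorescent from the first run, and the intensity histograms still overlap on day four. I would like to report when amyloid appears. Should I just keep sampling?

Most people would gate on brighter events, but droplets can look unchanged while the sample makes amyloid, so that gate might stay empty forever. Start a fresh mixture in a sealed plate and follow whole-well fluorescence (440 nm excitation, 485 nm emission) every quarter hour until it levels off. Subtract an RNA-and-dye blank. If there is a clear, lasting increase, report when it gets halfway from the starting level to the plateau. Then compare fresh and aged aliquots by electron microscopy. New, unbranched fibrils confirm conversion, whatever your histograms show.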